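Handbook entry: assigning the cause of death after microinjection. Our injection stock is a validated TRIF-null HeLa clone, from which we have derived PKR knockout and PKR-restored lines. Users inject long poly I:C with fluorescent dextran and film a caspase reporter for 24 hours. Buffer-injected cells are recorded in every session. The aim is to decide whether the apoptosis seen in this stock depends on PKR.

1. Compare death curves across the three lines directly. Protection that disappears when PKR is restored shows PKR dependence.
2. Check buffer-injected cells, because needle damage also kills.
3. Omit endosomal inhibitors. In ordinary HeLa cells, even injected RNA can engage endosomal TRIF signalling, which becomes lethal when PKR depletes the caspase 8 inhibitor cFLIP. Those cells need both pathways tested together. This stock lacks TRIF, so that route is already closed.
4. Report the PKR result with the genetic background, since wild-type cells may die more readily.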